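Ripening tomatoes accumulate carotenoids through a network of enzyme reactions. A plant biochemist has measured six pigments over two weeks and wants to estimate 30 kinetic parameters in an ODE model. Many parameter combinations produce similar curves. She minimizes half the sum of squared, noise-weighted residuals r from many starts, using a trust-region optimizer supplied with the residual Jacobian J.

The natural first choice is to minimize gᵀp + ½pᵀBp exactly over steps ‖p‖ ≤ Δ, with g = Jᵀr and B = JᵀJ. However, differentiating twice gives JᵀJ + Σrᵢ∇²rᵢ. Noisy, nonlinear pigment kinetics leave that second term nonzero, so B is imperfect, and exact steps probably follow its errors more closely.

Instead, orthonormalize g and −B⁺g into Q, substitute p = Qq, and minimize over ‖q‖ ≤ Δ. This plane usually yields more best-fit runs per gradient evaluation. Results vary among laboratories, so compare both solvers from identical starts.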